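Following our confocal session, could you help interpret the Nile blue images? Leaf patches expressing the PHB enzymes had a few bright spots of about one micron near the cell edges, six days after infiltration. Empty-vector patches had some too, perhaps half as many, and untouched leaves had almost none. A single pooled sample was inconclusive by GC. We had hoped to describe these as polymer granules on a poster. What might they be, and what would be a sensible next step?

They are most likely lipid droplets induced by infiltration, since Nile blue also stains neutral lipids and your empty-vector patches have them. Some could be PHB, but a twofold difference could simply reflect extra stress.

- Check the spots against chlorophyll fluorescence. If your enzymes are plastid-targeted, granules should lie inside chloroplasts.
- Wash fixed tissue with ethanol before restaining, alongside empty-vector tissue. Lipid droplets should dissolve, while PHB should remain.
- If your enzymes are cytosolic, day six may be too early, as PHB accumulates slowly there. Try re-infiltrating the same patches, including controls, on day 5 and sampling on day 13.
- For firmer evidence, run GC-MS on 20 to 50 mg of freeze-dried, methanol-washed tissue from three plants separately, with empty-vector and PHB-spiked controls.

For the poster, I'd call them "Nile blue-stained puncta, identity to be confirmed" and show both controls at identical settings, with counts per area.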